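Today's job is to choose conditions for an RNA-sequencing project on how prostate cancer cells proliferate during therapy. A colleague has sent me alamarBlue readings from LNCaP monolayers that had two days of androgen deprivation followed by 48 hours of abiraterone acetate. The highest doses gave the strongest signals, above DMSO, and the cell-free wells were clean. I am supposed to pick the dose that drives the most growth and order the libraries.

I may have no growth to sequence. In deprived monolayers, this drug can boost dye reduction while DNA and ATP stay level or edge down, and cell-free wells cannot reveal that. Before ordering, I will repeat the doses with matched DNA wells, subtract blanks and scale both readouts to stripped-serum DMSO. If relative fluorescence divided by relative DNA repeatedly exceeds one, the cells have more reducing activity per unit DNA. Only a dose that raises DNA or counts qualifies as proliferative. If none does, we need to rethink the project's premise.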